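An enzyme assay is meant to tell you what an enzyme makes. With iron-dependent oxygenases, we routinely help things along with extra iron. But a product containing an oxygen–oxygen bridge can then be replaced by an isomer, probably because free iron breaks the bridge, and we credit the enzyme with the wrong reaction.

Now take DNA footprinting, where chemicals cut a strand at chosen bases. A thymine substitute called aminoallyl-dU gets cut as well, nobody knows how, and its bands can pass for exposed guanines. In both cases, our own procedure reaches a susceptible molecule and produces something believable.

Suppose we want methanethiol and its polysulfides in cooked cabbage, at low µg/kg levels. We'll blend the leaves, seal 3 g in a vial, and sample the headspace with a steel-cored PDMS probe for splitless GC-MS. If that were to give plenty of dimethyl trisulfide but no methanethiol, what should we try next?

You may want a stickier coating. But notice that a fragile compound would be missing while its chemical relative was abundant, just what an unintended reaction leaves behind. Think of the thiol as the oxygen bridge, the steel as the added iron, and the trisulfide as those extra bands. We might blame the smell on the wrong molecule. Oxidation on steel is only a proposal, however, and whereas iron can often simply be omitted, a sampler has to be replaced.

In fruit, steel-cored probes can miss methanethiol even with carbon-containing coatings, and may inflate polysulfides. Not every lab finds this, and for cabbage it is a suspicion to test. So hang a thin extraction film and one glass-jacketed PDMS stir bar in the same headspace, unstirred, for 150 minutes at 40 °C, and desorb them in one tube. Compare that with your probe, spiking only methanethiol, near 10 µg/kg. Keep the pair if the thiol peak rises while the polysulfides stay put.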